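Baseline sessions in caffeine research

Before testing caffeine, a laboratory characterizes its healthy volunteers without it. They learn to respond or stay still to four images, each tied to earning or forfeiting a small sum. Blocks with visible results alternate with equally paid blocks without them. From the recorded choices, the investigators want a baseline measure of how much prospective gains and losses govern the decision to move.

Two baselines are needed, because concealing results can raise measured Pavlovian bias. Anticipate an increase of somewhat under half, although support for that size is limited. Responses drop chiefly to loss images, so bias can grow while accuracy improves, and a pooled average hides this.

For each block type, add the accuracies for go-to-win and nogo-to-avoid, then subtract those for go-to-avoid and nogo-to-win. Confirm the difference locally, allowing for block order. Read all four components before interpreting it, as either greater caution or a reduced feeling of control could be responsible.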